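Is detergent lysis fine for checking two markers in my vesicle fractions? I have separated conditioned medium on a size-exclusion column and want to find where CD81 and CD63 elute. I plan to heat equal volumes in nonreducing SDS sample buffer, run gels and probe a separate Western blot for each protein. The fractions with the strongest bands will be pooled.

Detergent lysis is the standard approach, and its weakness appears in sandwich assays that count objects bearing two different surface proteins. There, Tween-20 can increase signal, probably by multiplying double-positive fragments, making prolonged sonication the better negative control.

Your blots measure each protein separately after denaturation, so the number of membrane pieces has no bearing on band intensity. Go ahead with SDS buffer, load equal volumes, keep exposures below saturation and pool the fractions where both markers peak.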